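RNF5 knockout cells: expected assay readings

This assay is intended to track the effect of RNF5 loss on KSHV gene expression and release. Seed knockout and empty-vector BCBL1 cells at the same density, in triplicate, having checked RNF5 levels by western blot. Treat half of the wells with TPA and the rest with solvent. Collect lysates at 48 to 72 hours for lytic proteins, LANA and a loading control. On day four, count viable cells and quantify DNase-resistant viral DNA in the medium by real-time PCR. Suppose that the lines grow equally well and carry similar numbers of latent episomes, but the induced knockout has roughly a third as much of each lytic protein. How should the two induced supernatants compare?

I start from what the PCR counts: viral genomes shielded from DNase, mostly inside released particles. Making those requires early lytic proteins to replicate the DNA and late ones to package it. Equal growth and similar episome numbers remove two trivial explanations for a difference, so having a third as much of each lytic protein should mean fewer particles.

I wonder whether losing RNF5 merely blunts the response to TPA, which acts broadly through protein kinase C and ERK. That is plausible, and it would matter if I claimed that RNF5 acts directly on viral replication. But whether fewer cells reactivate or each makes less protein, less virus should reach the medium. A second inducer would help locate the defect without changing this prediction.

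Could the knockout compensate by releasing particles more efficiently, or catching up by day four? It would need roughly three times the output per unit of lytic protein, and nothing here suggests that. Dying cells could also spill viral DNA, but DNase removes most unpackaged genomes, and the viable counts would flag a large imbalance in death.

I therefore expect the induced knockout supernatant to contain clearly less DNase-resistant KSHV DNA than the induced empty-vector supernatant, both per millilitre and per viable cell. My rough estimate is a few-fold reduction, or about one to two extra PCR cycles, although yield need not track protein levels exactly. Both solvent controls should be low, reflecting spontaneous reactivation.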